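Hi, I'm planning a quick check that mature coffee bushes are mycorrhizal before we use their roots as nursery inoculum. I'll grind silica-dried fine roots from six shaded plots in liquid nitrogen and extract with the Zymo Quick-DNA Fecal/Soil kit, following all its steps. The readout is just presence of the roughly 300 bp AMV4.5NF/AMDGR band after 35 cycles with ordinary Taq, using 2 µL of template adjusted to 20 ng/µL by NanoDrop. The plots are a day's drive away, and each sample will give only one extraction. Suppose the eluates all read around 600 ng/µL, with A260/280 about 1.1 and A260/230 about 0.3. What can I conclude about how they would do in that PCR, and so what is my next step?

Look first at what those readings measure. Clean DNA gives an A260/280 near 1.8 and an A260/230 near 2. Ratios of 1.1 and 0.3 mean that something else dominates the absorbance, plausibly oxidised phenolics from woody coffee roots, perhaps with some kit salts. The 600 ng/µL is therefore probably a large overestimate of the DNA.

Does that mean the PCR will fail? Phenolics can inhibit Taq, but absorbance does not measure inhibition. You will have used the kit's inhibitor removal step, and whatever remains may or may not trouble the enzyme. Your adjustment to 20 ng/µL also means a thirtyfold dilution, followed by roughly another tenfold in the reaction, which should relieve much of any inhibition.

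The opposite risk is diluting away the target. Suppose only 6 ng/µL of the eluate were really DNA. Your reaction would receive 0.4 ng, only part of it fungal. That sounds slight, but the target is a short, multicopy ribosomal fragment, and 35 cycles should usually detect it in well-colonised roots. A weakly colonised sample could still be missed.

Would another cleanup be safer? It would lose some of your only extract to fix a problem you have not yet shown to exist. Driving back for roots is even less justified. A trial PCR uses just a few microlitres and directly answers the question that the NanoDrop cannot. You only need a band, so accurate quantification adds little, although these primers can amplify some other fungi and a band is supportive evidence of mycorrhizas without being proof.

So the readings show impure eluates and unreliable concentrations, but they do not establish PCR failure. I would dilute a small aliquot of each thirtyfold and run the PCR as planned, keeping the rest frozen. Include a water blank, and a duplicate of each sample spiked with a little known positive template, so that an inhibited reaction is not mistaken for absent fungus. I think bands from most plots are more likely than not, and I am confident this is the right next step.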